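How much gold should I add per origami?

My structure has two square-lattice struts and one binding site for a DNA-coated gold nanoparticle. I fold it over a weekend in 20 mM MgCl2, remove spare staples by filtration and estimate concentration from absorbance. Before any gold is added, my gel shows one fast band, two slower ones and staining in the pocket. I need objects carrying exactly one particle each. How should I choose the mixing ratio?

Best answer: Sort out the folding before titrating. Those slower species are probably multimers with several binding sites, and no mixing ratio turns them into singles. Weekend anneals appear to promote them by keeping origami warm long after it has formed.

Follow a fresh reaction by light scattering, for example in a fluorometer with both wavelengths at 350 nm. Start at 67 °C and pause half an hour per degree on the way down. Keep only the temperatures where the signal climbs strongly, holding each until it would flatten, from 10–30 minutes up to about an hour. Your recipe becomes 15 minutes at 67 °C, those holds and a fast chill to 4 °C.

Without an instrument, a reasonable first try for struts like yours is 67 °C for 15 minutes, 65 to 58 °C at 30 minutes per degree, then quick cooling. That takes about 4¼ hours but misses designs that fold lower.

Experience is limited to a few designs, and scattering also counts aggregates, so verify by gel and imaging. Then titrate gold against the measured concentration of purified monomer.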